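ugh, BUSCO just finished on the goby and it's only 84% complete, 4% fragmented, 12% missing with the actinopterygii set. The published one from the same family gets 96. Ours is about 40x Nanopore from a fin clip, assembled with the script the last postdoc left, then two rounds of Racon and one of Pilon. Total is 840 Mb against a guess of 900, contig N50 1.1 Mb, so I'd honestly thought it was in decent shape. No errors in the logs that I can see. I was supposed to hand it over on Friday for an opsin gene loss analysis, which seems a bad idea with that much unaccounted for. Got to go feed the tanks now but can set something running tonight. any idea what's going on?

My best bet is that the old script's assembler dropped or collapsed sequence, with leftover indels the next suspect. Mostly missing BUSCOs and a possibly short total fit that. Check the script, since wtdbg2, miniasm or harsh read filtering could do this without logging errors.

Tonight, start Flye on all the reads, using --nano-hq for modern high-accuracy basecalls or --nano-raw for older ones. It may take a day or two, so run these alongside:

- Map the Illumina reads used for Pilon to the assembly, and align the relative's proteins for your missing BUSCOs with miniprot. Many unmapped fish reads and absent genes indicate lost sequence, which reassembly should recover.
- If those genes are present but frameshifted, polishing is the problem. Run Medaka with the matching model, then Pilon again, checking that its log shows sensible coverage.
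- Run the published goby through your exact BUSCO setup. If it also drops, part of the gap is down to versions or settings.

If Flye is no better after polishing, re-basecall with a super-accuracy model and try NextDenovo. If the script uses wtdbg2 on noisy reads, also try both ordinary (-p 0 -k 17) and homopolymer-compressed (-p 19 -k 0) k-mers, which can recover different genes despite similar totals. If the BUSCO gene IDs differ, combining the runs with quickmerge may help. Repolish and check that completeness rises without extra duplication.

I'd warn them now that Friday may slip. Meanwhile, they can search the raw reads with the relative's opsins. Any claimed loss needs reads spanning the locus and its flanking genes anyway, because tandem opsin copies can collapse even in good assemblies.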